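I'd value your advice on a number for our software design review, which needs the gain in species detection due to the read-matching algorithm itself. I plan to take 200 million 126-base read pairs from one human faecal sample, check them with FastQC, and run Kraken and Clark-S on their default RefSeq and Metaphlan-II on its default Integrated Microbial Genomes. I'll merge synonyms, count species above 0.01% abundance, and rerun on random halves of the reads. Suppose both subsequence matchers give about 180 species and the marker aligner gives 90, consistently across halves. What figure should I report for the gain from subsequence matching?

The difficulty is that you change the reference along with the algorithm. Kraken and Clark-S search RefSeq genomes, while Metaphlan-II searches selected markers from a different collection, and none can name a species its reference lacks. Gut species coverage can differ by dozens of species, enough to explain much of your gap or to mask a larger one. Merging synonyms won't restore missing entries. The two matchers share a reference, so their agreement doesn't resolve this, and random halves repeat the same bias.

Extra names also needn't be correct detections. Reads from an unrepresented organism can be assigned to several relatives. Your cutoff, roughly 20,000 pairs if based on all reads, removes scattered errors, but an organism at 10% abundance need only misdirect 0.1% of its reads to reach it.

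I wouldn't report any figure for the algorithm from this design. You can say that the default Kraken and Clark-S pipelines reported twice as many species in this sample. To isolate the matching method, build both the subsequence indexes and the marker set from the same genomes and taxonomy, and put abundances on the same basis. Then compare recall at matched precision on simulated or mock communities, including some species absent from the reference.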